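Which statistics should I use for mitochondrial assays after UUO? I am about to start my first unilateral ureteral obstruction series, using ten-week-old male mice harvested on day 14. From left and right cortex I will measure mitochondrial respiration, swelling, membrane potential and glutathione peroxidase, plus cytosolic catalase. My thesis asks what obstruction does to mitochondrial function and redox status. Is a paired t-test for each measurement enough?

A paired test is valid for asking whether left differs from right. Your thesis question also needs sham-operated mice, so add them before you begin.

The contralateral kidney handles extra filtration and is exposed to signals from the injury. By day 14 its mitochondria can be far from normal, with ADP-stimulated succinate respiration down by perhaps half. What your test estimates is:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

Two large losses can thus leave almost no difference. The error can also run the other way, because glutathione peroxidase and catalase may rise on the contralateral side alone, making an unchanged obstructed kidney seem depleted.

Here is how I would run it.

1. Operate on shams during the same sessions, exposing the ureter without tying it. On day 14, work up all three kidney groups side by side at identical protein concentrations.
2. Report all three differences in the equation with confidence intervals, keeping kidneys from one mouse paired. Decide beforehand what size of change matters. The contralateral kidney counts as normal only when its interval against sham excludes that size, so a nonsignificant P value is insufficient.
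3. Do this for every measurement, and use both pyruvate plus malate and succinate plus rotenone for respiration. Normal pyruvate rates or steady membrane potential do not vouch for anything else.
4. For swelling, give the actual 520 nm readings as well as (initial − final)/initial. Groups can differ before you add calcium, and a small response may mean that swelling has already happened.
5. Run EGTA and cyclosporin A controls before attributing low readings to permeability transition. Buffers can contain stray calcium, and preparation purity affects scattering. Check recovery too, though damaged preparations can give ordinary yields.

The evidence on magnitude is thin and specific to isolated cortical mitochondria at this time point, so let your own shams set the size. If you omit them and the kidneys look alike, it will take a whole new cohort to learn whether neither or both were affected.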